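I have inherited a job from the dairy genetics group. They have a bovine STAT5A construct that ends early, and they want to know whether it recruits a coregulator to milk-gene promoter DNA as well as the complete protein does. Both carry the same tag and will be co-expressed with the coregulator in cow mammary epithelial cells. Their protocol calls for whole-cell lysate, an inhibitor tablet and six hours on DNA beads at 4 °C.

Those six hours bother me most. The shortened protein could be degraded while the complete one survives, and the tablet won't do much about the proteasome. I would see normal starting expression and wrongly report poor recruitment.

I'll add fresh MG-132 along with the tablet and phosphatase inhibitors, diluting a 10 mg/mL DMSO stock 1:500 for 20 µg/mL. Every lysate gets it, controls too, as does any buffer I dilute into.

Will it matter in cow cells? I don't know, as the basis is little more than experience with one Oct4 deletion. I'll set up inhibitor and solvent-only tubes and blot the full slurry at zero and six hours. I want late/early signals close to one for all three proteins, or I'll shorten the binding.

I also need to check the probe, since the arrangement of sites could affect recruitment. And the two constructs might leave different amounts of coregulator in the lysate. I'll calculate its bound/input ratio, subtract the no-bait ratio, and compare at matched STAT5A recovery. If inputs are far apart, I'll supply equal portions of separately expressed coregulator.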